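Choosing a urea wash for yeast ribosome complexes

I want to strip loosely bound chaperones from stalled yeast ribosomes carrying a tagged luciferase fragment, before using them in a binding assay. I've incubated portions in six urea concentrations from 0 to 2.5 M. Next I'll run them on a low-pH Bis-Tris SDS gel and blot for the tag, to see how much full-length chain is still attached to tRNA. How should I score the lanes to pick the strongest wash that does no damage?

The natural first move is to measure signal at the height of the untreated peptidyl-tRNA and count anything lower as damage. That could make you reject a good wash. On these gels, intact peptidyl-tRNA can run faster after exposure to intermediate urea concentrations, despite the SDS. The evidence is from one protein system, so test whether your yeast complexes behave this way.

Split each sample after its urea incubation, digest one half with RNase A, and run the halves side by side. The digests should form a level row at the full-length free-chain position. If they do, a dip in the undigested bands depends on the tRNA and doesn't indicate cleavage or unfolding. If they don't, look into incomplete digestion, proteolysis or gel distortion.

In each undigested lane, box the peptidyl-tRNA wherever it runs. Released chain will sit at the position marked by the digests. Calculate attached/(attached + free), keeping within the blot's linear range.

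A surviving peptidyl-tRNA band doesn't prove that the ribosomes are intact, so check your chosen wash separately, for example on a sucrose gradient.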